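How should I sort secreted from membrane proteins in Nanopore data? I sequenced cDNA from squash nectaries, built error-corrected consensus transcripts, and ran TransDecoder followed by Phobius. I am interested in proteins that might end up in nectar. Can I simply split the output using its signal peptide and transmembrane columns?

Hold off on splitting, because some apparent membrane proteins may be secreted. Even on an accurate long read, TransDecoder can begin translating ahead of the true start codon. That buries the signal peptide behind extra sequence, and Phobius can put it in the transmembrane column.

Wherever you see a helix near the N-terminus but no signal peptide, find the closest methionine before the helix, clip off the preceding residues, and give Phobius the shortened protein. Reclassify it only if it gains a signal peptide. Treat that call as tentative until homologs support the start.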